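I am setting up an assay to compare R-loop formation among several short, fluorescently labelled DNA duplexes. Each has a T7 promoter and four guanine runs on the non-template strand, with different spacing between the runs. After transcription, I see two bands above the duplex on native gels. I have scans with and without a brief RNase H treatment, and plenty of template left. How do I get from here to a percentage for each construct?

Take your percentages from the undigested lanes, counting both shifted bands. The faster is typically an R-loop containing a DNA G-quadruplex (G4), and the slower an R-loop containing a DNA:RNA hybrid G4. The faster species partly survives mild RNase H treatment, especially when its G4 loops are short. Counting only what disappears would therefore penalise your most closely spaced constructs.

1. Prepare untranscribed DNA and an undigested reaction for every template.
2. Transcribe with 1 mM ITP plus 4 mM GMP replacing GTP. Inosine weakens the hybrid, so both bands should vanish.
3. Transcribe with 7-deaza-GTP plus GMP replacing GTP. Only the slower band should vanish.
4. Make a G4-only marker by cooling DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. It should run just above duplex and, once transcribed, give mainly the faster R-loop.
5. Stop a separate 20 µL reaction with about 1 µM competitor promoter DNA, then add 2.5 U RNase H for 5 minutes at 25 °C.
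6. Quench samples, unheated, with about 10 mM EDTA and 0.08% SDS. Without SDS, bound polymerase shifts some of the faster species upward.
7. Run a 10% native polyacrylamide gel at 4 °C for roughly an hour, and excite the DNA dye directly.
8. Calculate R-loop % = 100 × (faster + slower) / total DNA signal in the undigested lane. Report each species and the transcription time.
9. Report resistance separately, as the faster band's lane fraction after digestion divided by its fraction before.

Bands that persist with ITP or run with the untranscribed marker need further evidence before you count them. These assignments are indirect, so test for labelled RNA if the controls conflict. Laboratories have had mixed results on resistance, so check your own template and enzyme with digestion time courses at 25 °C and 37 °C beside the marker.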